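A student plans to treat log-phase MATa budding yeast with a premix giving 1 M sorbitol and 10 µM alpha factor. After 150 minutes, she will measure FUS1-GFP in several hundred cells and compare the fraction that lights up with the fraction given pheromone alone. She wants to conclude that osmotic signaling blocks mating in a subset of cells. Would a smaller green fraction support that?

Start with how a cell gets counted as green. If a fraction d dies without lighting up, and a fraction p of survivors responds, the observed fraction is:

f = (1 − d) × p.

Her conclusion concerns p, but she measures f. This mixture kills about a third of cells within two hours, so f could fall to about two-thirds even if every survivor responded. The plan cannot separate death from inhibition.

The equation gives her two jobs. First, she should shrink d by adding 0.75 M KCl together with 10 µM alpha factor. That recipe gives about fivefold less death, although it changes both chemistry and osmotic strength and the reason it helps is unresolved.

Second, she should measure d, scoring blue cells in 0.01% (w/v) methylene blue before treatment, at two hours and at 150 minutes. Darkness cannot identify dead cells, because osmotic stress also delays induction in living ones. Any added red reporter needs identically treated, unstained, reporter-free cells, since death can produce red signal.

She should switch recipes and calculate p as living green cells divided by all living cells.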